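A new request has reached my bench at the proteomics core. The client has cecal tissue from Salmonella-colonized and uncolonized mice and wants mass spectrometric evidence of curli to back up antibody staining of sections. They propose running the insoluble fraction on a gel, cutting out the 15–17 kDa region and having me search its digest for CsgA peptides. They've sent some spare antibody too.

My slice can only contain CsgA that migrated. Tissue curli may sit in the well after the customary single formic acid treatment, so I could miss it entirely. I'll put the pellets through three rounds of fresh 90% formic acid, an hour at −80°C and a day's lyophilization. Before cutting, I'll immunoblot duplicate lanes, wells included, looking for monomer and dimer. Support for three rounds is slim, so that blot is my check. If colonized samples alone stain, and only in the wells, I'll treat further rather than report curli absent.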